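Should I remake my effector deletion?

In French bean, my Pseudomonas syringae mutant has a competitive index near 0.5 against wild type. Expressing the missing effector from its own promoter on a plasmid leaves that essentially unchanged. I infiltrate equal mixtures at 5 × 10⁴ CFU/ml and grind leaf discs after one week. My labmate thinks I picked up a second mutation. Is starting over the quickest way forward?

In these competitions, plasmid rescue can surface much later than the defect, so a negative at one week doesn't condemn your strain. The population is only beginning to plateau then.

Repeat both competitions, sampling at 4, 7 and 14 days, with the conclusion assigned beforehand to that final, symptomatic stage. Compare log indices using confidence intervals. If the mutant stays below 1 while the complemented strain significantly surpasses it, you have rescue, apparently complete if indistinguishable from 1.

Two weeks is a starting estimate based on few genes, so check it against your wild-type growth curve.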